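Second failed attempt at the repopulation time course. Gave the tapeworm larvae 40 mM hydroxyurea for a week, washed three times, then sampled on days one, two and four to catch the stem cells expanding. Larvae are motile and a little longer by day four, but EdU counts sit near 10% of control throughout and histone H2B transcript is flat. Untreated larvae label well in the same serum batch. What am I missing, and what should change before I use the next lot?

Most likely you have depleted the stem cells so heavily that four days is too soon to see them recover. A week at 40 mM is a harsh treatment, and repopulation from a few survivors can take weeks or fail altogether. Motility and elongation are no guarantee of recovery, because differentiated tissue keeps working and larvae can lengthen without cell division. Flat H2B supports the EdU result, and your controls largely clear the serum and labelling reagents.

If you have any treated larvae left, keep them and sample at days 7, 10, 14 and 21. Also look again at your existing images. Small clusters of EdU-positive cells that enlarge with time suggest survivors expanding, which whole-animal averages can hide. Scattered single cells that never become clusters suggest too few competent survivors.

Before committing the next lot, run a small pilot with 10, 20 and 40 mM for three or seven days, plus untreated controls. Make the hydroxyurea fresh and replace it daily, since it degrades in solution. Label about ten larvae per condition at washout and on days 3, 7 and 14, then choose the mildest treatment that gives roughly 80 to 90% depletion followed by a clear rise. Count labelled cells per area or per total nuclei, as the larvae are changing size.

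The other possibility is that the cells are present but still arrested. EdU and H2B both mainly report S phase, so neither distinguishes arrest from loss. Stain for a germinative cell marker less tied to the cycle, such as nanos if it is validated in your species. Plenty of positive cells without EdU would indicate arrest. Drug carryover is less likely after three washes, but it is cheap to move the larvae to a fresh plate and change the medium after a few hours and again the next day.

If no condition gives both depletion and recovery, try a one or two day exposure or a titrated sublethal X-ray dose.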